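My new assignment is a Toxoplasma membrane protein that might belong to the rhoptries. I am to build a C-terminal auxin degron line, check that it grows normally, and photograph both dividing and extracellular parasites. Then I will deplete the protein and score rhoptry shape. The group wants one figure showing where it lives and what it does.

Above all, I need a separate knock-in with just a small epitope, perhaps 2xTy, to image beside the degron line before any auxin goes in. Otherwise I could label the wrong organelle and get no warning from growth. One putative transporter in this parasite looks misplaced with mAID-3HA while the cells thrive, and small tags at that very end are fine. Nobody has pinned down why, or how many proteins do this, so I have to look at mine.

I'll include a rhoptry marker and a long exposure for weak signal. I must compare dividing parasites with others at the same stage, and keep extracellular ones apart. Even with a small tag, that transporter lies near the nucleus outside host cells.

For the functional panel, I need normal untreated growth and shape, efficient degradation, rescue by a copy lacking the degron, and a second knockdown method giving the same defect. A misplaced fusion can still pass all of these.

If the pictures conflict, my provisional location comes from the Ty line, especially if it fits the defect, and my depletion panel comes from the validated degron line.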